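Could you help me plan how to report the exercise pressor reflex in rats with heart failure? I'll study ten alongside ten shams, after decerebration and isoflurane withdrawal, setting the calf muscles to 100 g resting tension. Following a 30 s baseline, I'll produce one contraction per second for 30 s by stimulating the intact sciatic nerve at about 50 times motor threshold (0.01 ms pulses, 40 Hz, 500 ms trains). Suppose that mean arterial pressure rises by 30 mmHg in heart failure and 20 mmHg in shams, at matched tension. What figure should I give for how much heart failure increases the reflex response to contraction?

The arithmetic gives 10 mmHg, or 50% above sham, but attributing that to contraction requires the stimulus to excite motor axons without directly firing the thin sensory fibres in the same nerve. That is why this preparation normally uses brief pulses at no more than about twice motor threshold.

Your 0.01 ms pulses do favour large axons, but motor threshold is measured at that same pulse width, so much of the protection is already counted. Fifty times threshold is far beyond the selective range. It should recruit many thinly myelinated group III and cutaneous Aδ fibres, even if most unmyelinated fibres remain below threshold. With the nerve intact, those impulses travel straight to the cord, and 40 Hz trains in an unanaesthetised decerebrate rat can plausibly raise pressure by tens of mmHg. That is as large as your entire response.

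Matched tension does not solve this, because it equates the muscle's work without revealing how much pressure rise comes from direct stimulation. Nor will the artefact simply cancel between groups. An equal added component would shrink the percentage, while heart failure could also amplify the central response to the same afferent volley, creating a difference without any change in how muscle senses contraction.

I would therefore give no figure for the contraction reflex from this protocol. You could report only that the pressor response to high-intensity sciatic stimulation with contraction was 10 mmHg, or 50%, greater in heart failure. To get the figure you want, stimulate at about 1.5–2 times motor threshold, or stimulate the peripheral ends of cut L4–L5 ventral roots. Then repeat the same stimulus under neuromuscular blockade, with ventilation, and confirm that the pressor response disappears. At your present intensity I expect much of it to persist, and subtracting that remainder would be unreliable because the two inputs need not add linearly.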